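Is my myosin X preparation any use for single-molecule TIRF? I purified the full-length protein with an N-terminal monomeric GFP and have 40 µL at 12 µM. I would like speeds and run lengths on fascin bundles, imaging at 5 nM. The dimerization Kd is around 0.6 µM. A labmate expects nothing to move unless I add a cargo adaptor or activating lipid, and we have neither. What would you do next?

Use it as it is, and dilute it only at the moment of loading. Handled this way, full-length myosin X can provide ample runs without activators.

At equilibrium, free monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1) for total chain concentration C, and the dimeric fraction is f = 1 − M/C. That gives a discouraging 1.6% at 5 nM, but 85% in your tube. Following dilution, f(t) ≈ 0.016 + 0.84 exp(−k_off·t), so you could begin with about fifty times the predicted number of dimers. An off-rate estimated from a typical on-rate is too uncertain to dismiss this. Autoinhibition also leaves room for success, since only some molecules need to walk.

1. Keep your present tag. It is monomeric and far from the tail.
2. Store the protein at 12 µM, and avoid making a dilute working stock.
3. Finish the chamber and set up the microscope first. Then dilute to 5 nM and load straight away. Go back to the concentrated stock for every chamber. This step matters most.
4. Record at 5–10 frames per second for a few minutes. At 30 °C with 50 mM KCl and 1 mM ATP, plan for bundle runs of roughly 2 µm lasting about three seconds. Drop to about 2 µM ATP if you want to resolve steps.
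5. Plot runs per actin length per minute against time since dilution, moving to unbleached fields. This shows how long a chamber is useful.
6. Load a dilution that has been left standing. Fewer runs would support the idea that stock dimers carry over.

The actual dimer fraction and lifetime have not been measured in this assay, so slow dissociation is likely but unproven. If pairs separate in your buffer faster than you can load, this will fail. In that case, join a leucine zipper to the complete antiparallel coiled-coil through about twenty flexible residues, and validate speed and steps against native behavior on bundles and single filaments.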